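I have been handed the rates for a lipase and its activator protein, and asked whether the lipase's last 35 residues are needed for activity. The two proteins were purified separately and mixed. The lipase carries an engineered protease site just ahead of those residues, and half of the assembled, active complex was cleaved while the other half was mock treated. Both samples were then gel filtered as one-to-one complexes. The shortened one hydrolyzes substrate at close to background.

My first question is whether the shortened lipase ever had to manage without its activator. A truncation made alone can end up inactive, apparently because it lacked a partner to keep it from aggregating, and that possibility calls for co-expression. But this tail came off after an active complex had formed, and the complex stayed together. Both samples have the same folding and assembly history, so I can compare them directly without new expression constructs.

I will confirm cleavage at the intended site, check that the activator is uncut, and read enzyme concentrations from a calibrated gel. Then I will subtract the blank, calculate initial rates per enzyme, and divide the cleaved value by the mock-treated one. As usual, I will make sure that extra activator does not raise the rate, since a complex can dissociate at assay dilution.

If the ratio stays near zero, I will report that the assembled enzyme needs its tail for activity under these conditions. Whether the tail helps with substrate binding or with the chemistry is a separate question.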